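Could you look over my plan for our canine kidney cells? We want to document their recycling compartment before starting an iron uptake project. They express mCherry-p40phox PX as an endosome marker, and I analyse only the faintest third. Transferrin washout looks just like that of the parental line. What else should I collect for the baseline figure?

Collect Rab11a images first. Expressed PX ties up PI3P and can eliminate the pericentriolar compartment, as Vps34 inhibitors do, while washout stays normal. Faint cells may be affected too.

Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and take confocal stacks alongside parental, mCherry-only and non-binding R57Q controls. Plot the juxtanuclear share of Rab11a and transferrin overlap with Rab11a against mCherry brightness. The probe effect is known from mouse fibroblasts, so this tests whether your cells share it. For the baseline figure, use parental cells stained for EEA1 after fixation.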